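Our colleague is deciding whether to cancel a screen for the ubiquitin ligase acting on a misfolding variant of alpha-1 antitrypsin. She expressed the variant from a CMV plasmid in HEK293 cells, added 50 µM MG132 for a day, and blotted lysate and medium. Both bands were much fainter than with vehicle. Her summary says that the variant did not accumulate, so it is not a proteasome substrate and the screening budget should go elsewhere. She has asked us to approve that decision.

This blot cannot justify cancelling. Prolonged, concentrated MG132 can deplete even a CMV-driven transcript, lowering protein severalfold in lysate and medium and hiding any protection from degradation. Evidence for this is limited, so she should check by RT-qPCR on DNase-treated RNA, with stable references and controls lacking reverse transcriptase. If the mRNA also fell, the question remains open. She should then try 1–10 µM for 2–8 hours, choose a condition that accumulates polyubiquitin while sparing transcript and viability, and run a short chase. Slower loss with both MG132 and epoxomicin would support screening.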